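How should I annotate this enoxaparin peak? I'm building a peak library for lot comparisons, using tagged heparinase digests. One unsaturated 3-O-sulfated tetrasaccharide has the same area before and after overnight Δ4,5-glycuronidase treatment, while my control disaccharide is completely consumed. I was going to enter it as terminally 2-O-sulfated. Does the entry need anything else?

A trace like yours can arise in two ways. Either a terminal 2-O-sulfate blocks the enzyme, or the position is free and the tetrasaccharide is simply a poor substrate, as 3-O-sulfated ones often are. Your control cannot distinguish these.

Incubate fresh digest with only Δ4,5 2-O-sulfatase, and check whether your peak gives way to a differently retained species weighing 79.96 Da less. Also compare the untagged compound with sulfated and unsulfated references, because 2-O-sulfation shortens the wavelength of the 232 nm maximum by roughly 2 nm. Enter "2-O-sulfated" if both checks are positive.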